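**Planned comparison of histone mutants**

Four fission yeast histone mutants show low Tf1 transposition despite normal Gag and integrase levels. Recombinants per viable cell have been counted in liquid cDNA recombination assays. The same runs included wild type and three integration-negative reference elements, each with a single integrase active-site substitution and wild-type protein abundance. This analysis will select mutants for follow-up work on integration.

The existing references will be used without adjustment. A baseline is too low when its control eliminates integrase, as a frameshift does, since the protein itself stimulates recombination. These references retain the protein and therefore already include its contribution.

We will normalize all frequencies to wild type, average the three references, and set a threshold just below that mean according to variation among alleles and replicates. Histone mutants reaching it will advance as candidates for a late defect. The others will be examined for problems earlier in the cycle or in recombination itself.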